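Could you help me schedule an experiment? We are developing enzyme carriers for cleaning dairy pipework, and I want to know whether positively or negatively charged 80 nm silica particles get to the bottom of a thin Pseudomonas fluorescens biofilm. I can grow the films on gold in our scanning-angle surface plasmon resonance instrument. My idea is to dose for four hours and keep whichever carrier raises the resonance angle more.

Allow 24–48 hours, and measure dip depth too. In day-old Staphylococcus aureus biofilms given roughly 190 nm coated ceria-silica, the angle drops for about eight hours regardless of charge, whereas minimum reflectivity rises only with cationic particles. That rise probably comes from scattering or absorption at the base. Your species differs and your small silica scatters weakly, so check that the pattern carries over.

Run positive, negative and particle-free channels together, dosing once growth signals plateau. Fit unrescaled scans for angle and minimum reflectivity, express each as a change since dosing, and subtract the particle-free change.

Most importantly, use fluorescent carriers of calibrated brightness and image a parallel set of hydrated films by confocal microscopy at 3–4 hours. Compare the amount at the base with the reflectivity change. A flat trace alone could mean weak scattering, or carriers sitting above the 300–400 nm sensing depth.

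Adopt reflectivity as your quick screen if it tracks those images, and watch for a later angle rise as support. Do not discard either carrier over a falling angle at four hours.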